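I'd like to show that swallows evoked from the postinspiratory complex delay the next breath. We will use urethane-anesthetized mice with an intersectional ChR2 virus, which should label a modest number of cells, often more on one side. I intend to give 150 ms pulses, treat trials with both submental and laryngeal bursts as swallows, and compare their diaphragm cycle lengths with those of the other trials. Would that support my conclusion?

It will only do so once you verify the swallows. With low, uneven expression, light can activate both muscle groups in reverse order, so your breathing comparison could pool different responses. Add pulses from 40 to 200 ms and calculate laryngeal minus submental peak time. Swallows give positive values, outlast brief pulses and keep their duration. The lookalike gives negative values and lengthens with the light. Report those trials as a separate, ambiguous group, and calculate the swallow-related delay from verified swallows alone, matching pulse length and respiratory phase.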